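At a glance, the rescue of enzyme-deficient beetle larvae by a dietary enzyme seems entirely due to digestion. But boiled enzyme gives partial rescue, probably by providing accessible protein. The true catalytic benefit is smaller than it appears, and demonstrating it takes more animals.

Likewise, delivery particles assayed for a luminescent tag can emit light without the tag, possibly because their proteins stimulate the detection enzyme. Weak signals must clear this background and its scatter. In each case, accompanying material raises a baseline that was assumed to stay put.

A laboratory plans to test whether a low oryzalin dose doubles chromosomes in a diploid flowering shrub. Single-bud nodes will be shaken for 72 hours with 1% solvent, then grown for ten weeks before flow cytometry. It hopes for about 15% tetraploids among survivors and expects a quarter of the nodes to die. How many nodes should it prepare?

The drug arrives with a soaking treatment, just as catalysis comes with protein and a tag with its particle. Planning against a baseline of zero would exaggerate the expected effect and leave the experiment too small.

Solvent and shaking alone can produce tetraploids and mixoploids, perhaps through stress. The evidence covers one species and the rate is uncertain, so take 5% purely for planning. The drug must outperform an equally large solvent-only group, handled and screened for ploidy identically. Distinguishing 15% from 5%, with 80% power at the usual two-sided significance level, takes about 140 independent shoots per group. Allowing for deaths, prepare about 190 nodes for each, sample one shoot per survivor, and report the difference in yield.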